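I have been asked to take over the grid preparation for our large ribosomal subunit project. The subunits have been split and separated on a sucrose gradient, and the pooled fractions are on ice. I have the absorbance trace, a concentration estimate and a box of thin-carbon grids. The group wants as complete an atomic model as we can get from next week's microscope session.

My instinct is to wash out the sucrose for contrast. But these are free subunits, which can clump and become disordered at their edges without it. Carbon won't guarantee their safety, and I could get a 2 Å core while losing the outer rRNA that a complete model needs.

The harm might occur on the concentrator membrane or at the air–water interface, so I need sucrose at both stages. I'll dilute the pool once, sixfold, to 12% sucrose and 90–100 mM KCl, calculating each solute in the diluent as (6 × target − pool)/5. Then I'll concentrate to about 2 µM without further washing. A tenfold dilution into sucrose-free grid buffer just before plunging leaves 200 nM subunits in 1.2% sucrose.

The optimum isn't established, so I'll check aggregation and contrast a little above and below that. If outer regions look weak, I'll repeat with more sucrose before calling them flexible, comparing maps at equal particle counts and about 6 Å. Anything that reappears was probably lost through my handling.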